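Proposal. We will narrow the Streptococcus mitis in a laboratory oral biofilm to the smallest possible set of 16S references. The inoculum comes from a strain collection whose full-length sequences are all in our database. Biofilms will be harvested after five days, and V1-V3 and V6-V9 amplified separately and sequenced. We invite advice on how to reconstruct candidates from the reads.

Review. The usual objection, that the true sequence may be missing from the database, does not apply to this collection.

My concern is that pooling measurements requires an expectation about how they relate, and estimates inherit the faults of any expectation imposed on them. Standard tissue maps used to guide brain scan analysis, for instance, can bias the amounts of gray and white matter reported.

A joint model such as SMURF expects equal contributions from a reference across the regions it amplifies. PCR bias violates this, and the fit can compensate with references that amplify in only one. Sequencing errors add others, so S. mitis could emerge with avoidable ambiguity.

Because the model fits counts, combining regions is not guaranteed to narrow the list. Please specify both single-region reconstructions alongside the joint one, with matched settings. Include all S. mitis groups, apportion their frequencies equally among members, and normalize within the species. Report each run's exp(−Σ p ln p), treating the least ambiguous list as provisional.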